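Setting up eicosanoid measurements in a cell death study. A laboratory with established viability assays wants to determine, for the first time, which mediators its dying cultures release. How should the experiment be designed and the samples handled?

Start with a small time course analysed by targeted LC-MS/MS, ideally through a core facility with an oxylipin panel. ELISA is better later, for following one or two known mediators.

Compare vehicle, death inducer, inducer plus a matching death inhibitor, inhibitor alone, and medium incubated without cells. Judge rescue against inhibitor alone, since ferrostatin-1, for example, can lower prostaglandin release from healthy cells. Count a mediator as released only if it exceeds both vehicle and cell-free medium, because dying cells may simply stop consuming lipids already in the medium.

Sample before, at the onset of and during substantial death, with viability measured in parallel. Use about a million cells in 1 to 2 mL and at least three independent experiments. Serum contains eicosanoids, so minimise it, after checking how that shifts death kinetics. Calcium ionophore with arachidonic acid makes a useful positive control.

Collect on ice and spin off cells at 300 to 500 g for five minutes, without filtering. Immediately add two volumes of cold methanol containing BHT, to limit artificial oxidation, and about 1 ng of each deuterated standard, to correct for losses. Store at -80 °C with a backup aliquot.

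For extraction, pellet the protein, dilute below 15% methanol, acidify to about pH 3.5 and load promptly onto conditioned C18 cartridges. Wash, elute with methanol, dry under nitrogen and reconstitute for injection. Randomise treatments across batches, and normalise to starting cell number, because dying cells lose protein.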